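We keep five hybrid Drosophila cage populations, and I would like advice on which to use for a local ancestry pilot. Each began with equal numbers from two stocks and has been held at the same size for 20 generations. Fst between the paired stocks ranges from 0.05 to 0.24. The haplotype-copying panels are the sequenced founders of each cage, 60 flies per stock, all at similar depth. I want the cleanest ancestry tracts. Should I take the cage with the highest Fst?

Your flies' chromosomes are mosaics produced by recombination among founder haplotypes, and the software labels each piece by matching it to donors. Source Fst becomes misleading when those donors are stand-ins that resemble both sources about equally. Your donors are the founders themselves, so the differences between stocks are directly available to the model. With age, starting proportions and panel quality also matched, higher divergence should give clearer tracts. Go ahead with the cage at 0.24, run the ordinary fit, and report its expected accuracy with the calls.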